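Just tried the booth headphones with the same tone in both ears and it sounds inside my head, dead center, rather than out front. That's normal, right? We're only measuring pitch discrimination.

Yes, that's completely normal, and it's fine for pitch discrimination. The same tone in both ears has no interaural time or level difference, so you hear it in the center. It sounds inside your head because headphones leave out the cues that place a source out in the room, such as reflections, filtering by your outer ears and changes as you turn your head.

A centered image is also a reassuring informal sign that both earphones are working and roughly balanced. You can carry on as planned and describe the presentation as "diotic" in your methods. If a participant asks, tell them it's expected and to listen only to the pitch.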